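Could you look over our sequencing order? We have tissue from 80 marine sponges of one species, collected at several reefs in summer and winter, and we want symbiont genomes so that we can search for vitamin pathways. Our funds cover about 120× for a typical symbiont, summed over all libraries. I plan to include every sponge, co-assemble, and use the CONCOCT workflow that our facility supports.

For that workflow, order about 15 sponges at 8× each, spanning reefs and seasons. Co-assemble them, but calculate coverage sponge by sponge. Your current order gives only 1.5× each, where chance and pseudocounts warp the log profiles that CONCOCT clusters.

If catching occasional symbionts requires all 80, switch to MetaGen. It fits a multinomial mixture to raw read counts and can profit from the extra animals.

Not every lab sees this penalty. Before ordering, simulate your budget across 5, 10, 20, 40 and 80 sponges and compare binning precision and recall.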